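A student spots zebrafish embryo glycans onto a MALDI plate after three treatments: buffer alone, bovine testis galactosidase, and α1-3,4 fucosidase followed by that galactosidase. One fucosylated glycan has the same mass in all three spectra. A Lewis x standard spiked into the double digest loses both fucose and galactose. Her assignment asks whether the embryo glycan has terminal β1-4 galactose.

**Does the unchanged mass show absence?**

No. Zebrafish antennae can end in Galβ1-4Gal, a cap that resists this galactosidase and also stops fucosidase from removing the antenna's fucose.

**Why doesn't the standard settle it?**

Its galactose sits on GlcNAc, so it never tests cleavage of galactose from galactose.

**What should she do?**

She should record "resistant, unresolved," look for surplus hexoses and seek a Hex2HexNAc1dHex1 fragment by MS/MS. She can then establish linkage with a β1-4-specific enzyme validated on the cap, or by methylation analysis and NMR.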